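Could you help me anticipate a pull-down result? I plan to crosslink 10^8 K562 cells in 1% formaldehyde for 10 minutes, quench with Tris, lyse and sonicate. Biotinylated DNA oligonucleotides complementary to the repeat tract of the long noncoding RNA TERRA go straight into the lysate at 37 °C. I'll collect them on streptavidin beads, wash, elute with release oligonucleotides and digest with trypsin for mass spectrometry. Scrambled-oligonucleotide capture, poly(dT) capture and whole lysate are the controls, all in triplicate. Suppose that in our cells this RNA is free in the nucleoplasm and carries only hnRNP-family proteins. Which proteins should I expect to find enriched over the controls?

If this experiment gave a misleading list despite clean controls, the likeliest cause would be hybridization, because the probe recognizes a sequence whether it is RNA or DNA. Your CCCTAA-repeat probe matches TERRA, but also the G-rich strand of every telomere. Ordinary duplex DNA should stay closed at 37 °C, so capture of unrelated genes such as c-Myc is negligible. Telomeres, however, end in single-stranded TTAGGG overhangs that need no melting. Bound POT1 and t-loops will hide some, but one accessible stretch can bring down a whole crosslinked chromatin fragment.

The amount is unlikely to be trivial. Roughly 130 chromosome ends per cell gives about 10^10 ends, or 20 fmol, with multiple shelterin complexes near each. Capturing even a tenth could be detectable. Your release oligonucleotides will free these fragments along with TERRA, and neither scrambled nor poly(dT) probes will enrich them.

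Excess probe is also a bait in its own right. C-rich single-stranded DNA binds hnRNP K and the PCBP proteins, which could come off when the release strand makes it double-stranded. Fixation and stringent washing should reduce this, but those hits would look deceptively like the ones you expect.

I would therefore expect TERRA's real hnRNP partners, probably including A1 and A2/B1, together with telomeric proteins such as TRF1, TRF2, RAP1, TIN2, TPP1 and POT1. Histones may come along but stand out less against background. The list would suggest that TERRA associates with telomeres even though, in your cells, it does not. Digest DNA thoroughly and stop the DNase before adding probes, then check the eluate for telomeric DNA. Also run the same capture on RNase-treated lysate, since proteins that persist there cannot be credited to TERRA.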